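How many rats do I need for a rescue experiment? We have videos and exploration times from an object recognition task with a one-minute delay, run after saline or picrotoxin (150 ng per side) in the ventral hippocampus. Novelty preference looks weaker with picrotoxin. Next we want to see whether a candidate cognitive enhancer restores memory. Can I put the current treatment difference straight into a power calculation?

First establish what that difference measures. Your dose is published as subconvulsive, but ventrally it can cause seizure-related signs in most rats and cut their exploration of the sample objects, with no shock or water restriction involved. Those are leading explanations for your effect, and a compound that merely suppressed seizures could pass as a memory enhancer.

1. Rescore the videos for wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. Onset is typically 5–30 minutes after infusion, so note any gaps in coverage. Only electrophysiology can exclude nonconvulsive seizures.
2. Fix exclusions before reanalysis, including convulsive seizures and less than 5 seconds of exploration in either phase. Report signs for every infused rat. Animals with milder signs will remain, so see whether they carry the deficit.
3. Compare sample exploration and line crossings across treatments, since hyperactive rats may neglect the objects. Around 30 seconds suggests adequate exposure, but reaching it doesn't cancel a treatment difference.
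4. Compute (novel − familiar)/(novel + familiar) and test drug against saline directly. On raw times, test the treatment-by-object interaction and then each object. Extra time at the familiar object suggests forgetting, while less at the novel one may mean altered salience or novelty processing.
5. Pilot lower doses, observing from infusion until testing ends. Even 100 ng can leave most rats shaking and reduce sampling.
6. Add counterbalanced muscimol sessions. Dorsal inactivation can impair recognition at one minute, so your delay doesn't rule out hippocampal involvement. Ventrally, try 250 ng per side, as 500 ng can act nonspecifically. Impairment with picrotoxin alone would suggest disruption of connected regions.

Power the rescue study on a deficit that survives without signs or reduced sampling. Otherwise, call it impaired novelty preference and name the confounds. This advice rests on male Lister hooded rats from one laboratory, and results elsewhere are mixed, so let your own pilot decide.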